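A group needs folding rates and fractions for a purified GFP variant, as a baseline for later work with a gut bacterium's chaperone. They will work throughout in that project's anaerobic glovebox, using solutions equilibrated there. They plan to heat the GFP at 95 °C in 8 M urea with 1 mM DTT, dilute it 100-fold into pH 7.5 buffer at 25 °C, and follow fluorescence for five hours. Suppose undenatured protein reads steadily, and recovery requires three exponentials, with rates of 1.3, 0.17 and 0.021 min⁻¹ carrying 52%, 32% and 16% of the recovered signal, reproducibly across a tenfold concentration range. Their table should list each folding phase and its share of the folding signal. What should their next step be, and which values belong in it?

Start with what has to happen for this protein to glow. It needs a chemically mature chromophore and a folded barrel holding that chromophore rigid. Hot urea destroys the barrel but ordinarily leaves the chromophore intact, so returning fluorescence should follow refolding. The three rates correspond to half-times of about half a minute, four minutes and 33 minutes.

The slowest deserves a second look, because half an hour is also a plausible time for chromophore oxidation. If some protein were immature, or had been reduced during heating with DTT, its oxidation could masquerade as folding. But that step needs molecular oxygen, and both the experiment and its equilibrated solutions are in an anaerobic glovebox. Any such molecules should stay dark, lowering the yield without adding a phase.

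Could the slow signal be protein escaping from aggregates? Then its rate or share should change with concentration, and both hold across a tenfold range. Instrument drift and bleaching are poor explanations too, since undenatured protein reads steadily. Dilution leaves only 80 mM urea and 10 µM DTT, which are unlikely to disturb much.

Next, consider whether the recording supports the fit. Five hours covers about nine half-times of the slowest phase, so the plateau is well defined, and neighboring rates differ roughly eightfold, enough to separate them. Slow proline isomerization could account for the last phase. That mechanism is only a possibility, but it would still be part of folding, and something a chaperone might affect.

The next step is therefore to fill in the table with all three phases as measured: 1.3 min⁻¹ at 52%, 0.17 min⁻¹ at 32%, and 0.021 min⁻¹ at 16%. They should label the percentages as shares of recovered fluorescence under anaerobic conditions, since molecules that never recover are not counted. I am confident that this is a sound baseline, with no further experiment needed first.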